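What if the control condition is a weak dose of the experiment? Psychologists who induce feelings of detachment often show their control group a nature video. Watching it alone in dim light also produces detachment, possibly through passive immersion, and the induction seems less effective than it is.

Immunologists meet a similar difficulty when tracking cells in collagen droplets. Equal attractant inside and outside should give no direction, yet cells can drift outward, possibly because collagen binds attractant and leaves a faint gradient. Subtracting that drift understates directed migration. In both cases, the reference has moved the same way as the test.

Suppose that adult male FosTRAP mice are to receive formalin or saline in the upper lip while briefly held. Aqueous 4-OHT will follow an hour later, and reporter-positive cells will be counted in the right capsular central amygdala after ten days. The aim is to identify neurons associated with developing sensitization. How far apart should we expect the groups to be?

Here too, the reference subjects have something done to them, and any response to it is lost from the measured effect. Being held and pricked corresponds to the video or the faint gradient, since it excites the very region being counted. CreER from that brief response remains available when early 4-OHT arrives. Expect substantial saline labeling and a misleadingly modest contrast, although the size of the problem at one hour is unknown.

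A psychologist can substitute a reading task, but a sham injection must match the real one. The remedy instead rests on a particular fact: formalin-driven amygdala activity outlasts the response to the needle. Saline labeling remains elevated at a two-hour delay and approaches unstimulated levels at five. Start with five hours, and pilot it against two, including a 4-OHT-only group. Choose the delay at which saline approaches that group while formalin stays high, even if the other labels more cells.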